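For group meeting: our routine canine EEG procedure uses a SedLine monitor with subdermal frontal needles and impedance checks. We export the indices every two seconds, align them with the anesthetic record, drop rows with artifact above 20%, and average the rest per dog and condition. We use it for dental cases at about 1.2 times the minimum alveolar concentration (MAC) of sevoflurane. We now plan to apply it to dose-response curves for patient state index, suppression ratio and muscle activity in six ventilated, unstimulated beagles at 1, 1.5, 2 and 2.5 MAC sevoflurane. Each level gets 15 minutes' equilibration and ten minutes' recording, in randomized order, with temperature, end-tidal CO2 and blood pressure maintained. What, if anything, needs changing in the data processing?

The curves will be valid if each recording reflects its assigned dose and the retained rows fairly represent that recording. The design supports the first condition. Fifteen minutes at a stable end-tidal concentration allows several brain equilibration time constants for sevoflurane, randomization spreads order effects, and temperature, CO2 and pressure are controlled. Monitor smoothing is brief relative to equilibration, and averaging per dog and condition avoids treating two-second rows as independent.

The second condition rests on the artifact score meaning contamination unrelated to the outcomes. That is plausible during dentistry at 1.2 MAC, where instruments and handling disturb the signal. However, the score is an algorithm's judgment that a waveform does not resemble ordinary EEG, and dental use does not establish its meaning at 2 or 2.5 MAC. At those doses, long, nearly flat stretches interrupted by abrupt bursts are expected, and sevoflurane can also produce epileptiform spikes and twitching. Any of these might be flagged. In unstimulated dogs with good electrode contact, a high score could therefore reflect the drug effect itself.

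Losing rows at random would matter little with 300 per recording, but selective loss would bias the means. Discarding flat stretches would lower the suppression ratio, discarding bursts could raise it, and either could shift the patient state index. Discarding twitches would remove the muscle activity being measured. Some dogs might lose their highest doses entirely, and the remaining data could still produce a convincing curve. Impedance checks would not detect this, and although its extent is unknown, it threatens the very range the study adds.

The automatic 20% exclusion should therefore be replaced. Save the raw EEG and exclude periods only for electrode faults or external interference confirmed on the trace, with the reviewer blinded to dose, then average all remaining available values as planned. Report the proportions flagged, excluded and unavailable for each dog and dose, so that any level at which the monitor stops supplying an index is visible.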